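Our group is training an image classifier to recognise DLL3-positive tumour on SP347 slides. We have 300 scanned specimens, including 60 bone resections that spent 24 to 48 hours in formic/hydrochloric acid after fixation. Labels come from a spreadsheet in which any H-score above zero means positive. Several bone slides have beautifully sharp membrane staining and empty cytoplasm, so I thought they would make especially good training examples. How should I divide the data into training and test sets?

Take the membrane-only bone slides out of the positive class before splitting anything. After that long in strong acid, SP347 can outline cells that express no DLL3. A model trained on them could learn a processing artefact, and a test set with the same labels would reward it.

Your spreadsheet cannot identify these slides. An H-score adds the percentage of weak cells, twice the percentage of moderate cells and three times the percentage of strong cells, without regard to location. Ask a pathologist to revisit all 60 and annotate membranes and cytoplasm separately, looking for the cytoplasmic granules typical of true expression.

Tag the membrane-only images as indeterminate and keep them out of both classes, since acid may also have stripped real signal. Undecalcified tumour can clarify a patient's status, but use that new slide for training. Keep weak or mixed staining from undecalcified specimens as positive.

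Then split by patient and report performance on bone separately. The artefact is documented only in cell lines, so check it by processing known negative tissue identically.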